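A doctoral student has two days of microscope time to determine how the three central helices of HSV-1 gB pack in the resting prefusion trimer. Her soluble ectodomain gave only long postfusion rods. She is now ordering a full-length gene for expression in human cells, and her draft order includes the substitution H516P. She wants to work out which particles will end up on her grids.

A hasty map would present splayed, primed helices as the resting arrangement. Particles accumulate in whichever accessible state a mutation penalizes least. Proline disfavors straight helices. Closed and postfusion gB both need straight central helices, whereas primed gB kinks near residue 511. Hence H516P selects primed gB.

She should order wild-type residues 31–904, preserving the natural restraints, and extract in DDM/CHS at pH 8, expecting roughly 80% closed trimers. For uniformity, proline-free S392C/A527C joins positions that separate on opening. Three-dimensional subclassification should confirm straight helices and a sealed apex.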